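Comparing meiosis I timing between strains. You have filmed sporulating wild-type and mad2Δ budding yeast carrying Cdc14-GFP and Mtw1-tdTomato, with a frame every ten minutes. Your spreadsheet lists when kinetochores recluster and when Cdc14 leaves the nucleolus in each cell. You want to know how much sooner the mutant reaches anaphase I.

These times come from events whose order depends on genotype. In mad2Δ and mad1Δ, unlike wild type or mad3Δ, Cdc14 often escapes before kinetochores split at metaphase I, so release can call anaphase too early.

Film again with Rec8-GFP replacing Cdc14-GFP. Mark kinetochore reclustering (t0), splitting into two clusters (t1), and the first abrupt, sustained loss of bulk Rec8 (t2), ignoring the pericentromeric remnant. Report t1 − t0 and t2 − t1 beside the total. The mutant reaches metaphase more slowly but leaves it more quickly, and a total alone blurs both changes.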